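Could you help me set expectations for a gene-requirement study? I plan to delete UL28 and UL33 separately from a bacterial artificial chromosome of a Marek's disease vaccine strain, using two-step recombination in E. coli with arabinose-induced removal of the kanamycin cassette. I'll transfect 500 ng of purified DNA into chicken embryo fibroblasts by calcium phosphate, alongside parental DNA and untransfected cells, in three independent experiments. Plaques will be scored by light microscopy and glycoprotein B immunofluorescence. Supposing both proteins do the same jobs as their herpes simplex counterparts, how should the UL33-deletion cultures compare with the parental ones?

In herpes simplex virus, UL33 works with UL28 and UL15 in the terminase, which cuts replicated DNA and packages it into capsids. Without it, viral genes are expressed and DNA replicates, but no infectious particles form. Marek's disease virus spreads directly between cells in culture, yet that still requires filled capsids, so I don't see a bypass.

If I imagine reaching the wrong conclusion despite good parental plaques and clean untransfected cells, the step I return to is recombination. An unintended mutation or rearrangement could disable the deletion clone, and neither control would reveal it. How likely is that? Herpesvirus repeats can rearrange in bacteria, but recombinase induction is brief and most clones remain intact. More importantly, under your assumption the deletion already prevents spread, so a second defect would leave the plaque count unchanged. Sequencing or a revertant would secure the attribution, but I have no particular reason to expect trouble.

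Could the staining mislead me? Glycoprotein B expression doesn't require packaging, so cells that receive mutant DNA can still stain. Those would be single cells or occasional pairs, readily distinguished from expanding foci, and they would help show that transfection worked.

I therefore expect parental DNA to give spreading, glycoprotein B-positive plaques in roughly five to seven days, while the UL33 deletion gives no plaques in any of the three experiments, with at most scattered positive cells. The UL28 deletion should look the same, and untransfected cultures should remain negative.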